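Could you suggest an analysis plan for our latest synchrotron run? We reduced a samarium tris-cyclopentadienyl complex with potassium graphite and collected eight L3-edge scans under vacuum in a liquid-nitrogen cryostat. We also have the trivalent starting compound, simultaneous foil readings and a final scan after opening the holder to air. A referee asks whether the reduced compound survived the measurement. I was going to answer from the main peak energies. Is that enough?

Yes, peak energies will answer the referee. They become a weak test for 4fⁿ5d¹ ions, such as Gd(II) or Dy(II) in this ligand family, where the added electron barely shifts the peak. Those cases call for checking the loss of a faint shoulder in the second derivative. You have samarium, whose divalent ion is 4f⁶5d⁰, so you can expect the full 7–8 eV shift.

1. Calibrate each scan against its foil reading, then apply the same background subtraction and normalization throughout.
2. Locate the main maximum, where dμ/dE = 0, for both compounds. Intact Sm(II) should peak 7–8 eV below the starting material.
3. Inspect the reduced sample at the starting material's peak energy. A second peak there signals Sm(III).
4. Compare scans one and eight. Growth of that peak indicates oxidation during measurement, whereas a constant contribution suggests that it formed earlier.
5. Confirm that air exposure moved the intensity to the trivalent position.

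Send the referee those overlays. A faint shoulder below the divalent peak is no cause for concern, because Sm(II) retains it.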